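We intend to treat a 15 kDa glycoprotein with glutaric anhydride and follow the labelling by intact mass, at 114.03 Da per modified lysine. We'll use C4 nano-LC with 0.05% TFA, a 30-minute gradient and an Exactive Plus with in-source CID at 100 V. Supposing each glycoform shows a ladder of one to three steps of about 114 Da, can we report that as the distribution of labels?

Your interpretation assumes that anything surviving a maximal activation setting must be covalently attached. Yet the top of a dial says little about how much energy ions absorb. Settings in different parts of an instrument have no common scale, and weakly bound passengers can ride through one that sounds severe.

Here the passenger is TFA, which adds 113.993 Da per molecule. At 15 kDa, that is under 3 ppm from your label, too close to assign confidently. You could overestimate labelling, or report a reaction that never took place, so the ladder alone wouldn't establish the distribution.

On an Exactive Plus, in-source CID at 100 V can leave adducts unchanged at about 30%, while All Ion Fragmentation (AIF) at its minimum of 10 eV brings them to about 3%. The nitrogen-filled collision cell probably transfers energy more effectively, though the evidence is limited.

Enable AIF at 10 eV and replace all the TFA with 0.05% difluoroacetic acid, which together nearly eliminate adducts. Don't blend the acids, because TFA adducts persist. Any remaining difluoroacetic acid adducts will sit at 96.002 Da, well away from your label. Run untreated protein alongside, and count the 114 Da steps as labels only if they persist in the treated sample and are absent from that control.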